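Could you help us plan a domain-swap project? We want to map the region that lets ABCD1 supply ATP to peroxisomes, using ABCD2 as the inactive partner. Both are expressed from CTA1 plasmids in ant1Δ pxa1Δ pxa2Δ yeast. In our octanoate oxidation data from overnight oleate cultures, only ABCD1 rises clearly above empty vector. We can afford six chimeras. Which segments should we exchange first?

Hold the order until you have retested both parents after growth on ethanol. ABCD2 is probably not an inactive partner. Oleate supplies oleoyl-CoA, which apparently competes with ATP at ABCD2, whereas ABCD1 favours longer chains. Your chimeras could end up mapping acyl-chain preference.

First, keep the parents and vector control in selective 0.5% glucose for at least 24 hours. Move them to 2% ethanol medium at pH 6 for a night at 28°C, excluding fatty acid supplements and Tween 80. This preserves enough β-oxidation for your readout.

Next, repeat the octanoate assay and subtract the matching vector rate. Expect both parents to show a gain. In parallel, add oleate to ABCD2 cultures and 100 µM C22:0 to ABCD1 cultures, each with its own vector control. Competition predicts that both gains will shrink.

Finally, check peroxisomal ATP with a targeted ATeam sensor, because support for ABCD2 comes only from oxidation and changing carbon source also alters metabolism. If both parents deliver ATP, swapping their domains will not locate the region you want.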